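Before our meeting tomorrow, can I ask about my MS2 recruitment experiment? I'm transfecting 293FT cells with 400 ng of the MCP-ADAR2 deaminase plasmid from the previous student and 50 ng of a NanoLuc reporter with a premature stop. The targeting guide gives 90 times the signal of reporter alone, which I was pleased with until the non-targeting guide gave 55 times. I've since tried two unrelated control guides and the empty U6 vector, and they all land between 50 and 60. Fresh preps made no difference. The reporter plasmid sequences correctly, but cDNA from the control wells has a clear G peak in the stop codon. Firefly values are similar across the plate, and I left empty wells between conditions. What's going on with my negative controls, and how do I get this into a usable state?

Your controls most likely show guide-independent editing from too much deaminase. The cDNA G peak points to real editing, and the empty vector shows that no guide is needed.

Titrate MCP-ADAR2 through 0, 5, 15, 50 and 150 ng with targeting and control guides, keeping total DNA constant with filler. Read at 24 and 48 hours, and choose the best ratio between guides (currently about 1.6), even if the signal drops.

Check both plasmid maps before your meeting. The inherited deaminase may be hyperactive E488Q, in which case wild type should be quieter. Any MS2 hairpins in the reporter would recruit it directly and need removing.

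If background persists, weaken any base pairing around the stop codon, which ADAR can recognise unaided, or try split ADAR2.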